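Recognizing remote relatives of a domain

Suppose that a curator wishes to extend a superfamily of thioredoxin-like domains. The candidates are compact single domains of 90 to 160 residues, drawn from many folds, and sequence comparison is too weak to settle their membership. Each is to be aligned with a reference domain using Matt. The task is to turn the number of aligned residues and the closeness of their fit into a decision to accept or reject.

Unrelated domains, like related ones, fit far more closely once their fragments can move separately. For remote domain comparisons, Matt's bent RMSD is a poorer guide to homology than rigid RMSD over identical matches, although Matt penalizes bends and caps them at 45° per junction. Locally similar fragments in decoys may be responsible, but that explanation is unproven.

The curator should therefore take only the residue correspondence from the alignment. The N pairs in Matt's bent alignment, before its final pass adds short segments, are suitable. Their Cα positions are read from the original structure files and fitted together by one Kabsch superposition. The resulting RMSD enters the score

S = RMSD − mN,

in which smaller values favor homology. The weight m and the acceptance threshold are chosen on labeled pairs to eliminate as many random decoys as possible while preserving at least 90% of true homologs.

After checking the rule against realistic decoys and superfamilies excluded from calibration, the curator accepts the candidates that fall below the threshold.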